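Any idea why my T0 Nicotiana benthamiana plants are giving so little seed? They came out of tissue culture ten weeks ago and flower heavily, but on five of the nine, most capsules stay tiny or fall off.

My best bet is poor pollen fertility from tissue culture, often because regenerants have become tetraploid or aneuploid. With four plants setting normally, growing conditions are less likely.

Alexander-stain pollen from good and bad plants, then hand-self some flowers and cross others both ways with wild type. If selfing works, pollen just isn't reaching the stigma, so keep doing it. If only wild-type pollen gives capsules, the plant is male sterile, and about half that seed will carry a single-locus insert. Failure both ways suggests abnormal ploidy, especially with thick leaves and large stomata, and I'd drop those plants. Suspect the construct if sterility tracks expression.

Meanwhile, keep them near 22 to 25 °C, root cuttings of any you need, and save even tiny capsules, since a few dozen seeds will do.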